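A narrow PTFE tube filled with indocyanine green can appear in a photoacoustic scan as a hollow ring. The dye probably accumulates on the plastic, so its spectrum misrepresents the solution. Wherever a little liquid meets much wall, weak attractions can withdraw an appreciable share of the solute.

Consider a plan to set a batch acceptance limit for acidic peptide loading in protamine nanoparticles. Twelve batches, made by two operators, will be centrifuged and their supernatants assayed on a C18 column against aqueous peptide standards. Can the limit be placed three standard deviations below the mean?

That limit assumes complete passage through a device with far more surface than any simple tube. The peptide, like the dye, probably adsorbs, but unequally: supernatants contain residual protamine, which lessens retention, while standards have none. The resulting shallow calibration would depress mean loading, and differences in residual protamine could widen the spread. The limit would partly describe the instrument.

Retained acidic peptide can also elute in the next run, even when the gradient reaches 98% acetonitrile. Before collecting batch data, add protamine at 75 µg/mL to all standards and particle-free supernatants. Check for carry-over with a protamine-only blank after the highest standard, and verify that peak area holds steady up to the greatest total protamine expected. If either test fails, enlarge the spike.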